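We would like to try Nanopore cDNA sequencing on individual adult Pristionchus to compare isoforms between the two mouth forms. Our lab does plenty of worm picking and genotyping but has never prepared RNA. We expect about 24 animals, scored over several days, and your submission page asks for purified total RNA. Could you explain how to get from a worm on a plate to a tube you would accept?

I'd bead-mill and freeze each worm as you score it, then purify them together on microcolumns. Skip your proteinase K genotyping lysis, even for softening, since it can degrade RNA without lowering yield. Expect only nanograms, well below standard Nanopore input, so agree on full-length cDNA preamplification with us before collecting.

1. Use gloves, filter tips and RNase-free, low-binding tubes. Score live young adults without azide, collecting both forms each day.
2. Let each worm crawl on unseeded agar, then rinse it in M9.
3. In a fume hood, transfer it into 350 µL of RLT with 1% β-mercaptoethanol and a 5 mm steel bead, in a mill-compatible tube. Immediately mill twice for 2 minutes at 20 to 30 Hz.
4. Spin for 3 minutes at full speed and store the supernatant at −80°C.
5. Add an equal volume of 70% ethanol and purify with RNeasy Micro, including DNase and balancing forms across batches.
6. Elute in 14 µL of water, set aside 2 µL for QC, and ship both tubes on dry ice.

Without a mill, cut the worm with a clean needle in 2 µL of water and immediately freeze it in 100 µL of TRIzol. Freeze-thaw three times with vortexing, add 100 µL of ethanol and use Direct-zol Microprep.

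These settings need piloting in Pristionchus, so rehearse on four spare worms, three pools of 30 and a blank. Ask for a Bioanalyzer Pico trace, looking for two sharp ribosomal peaks, because NanoDrop cannot measure this little. Judge singles by cDNA length.

If singles prove unreliable, pool five to ten per form for each replicate, which also samples rare isoforms better. If individuals are essential, ask about direct Smart-seq2-style amplification from lysate, which avoids column losses, though digestion may shorten the cDNA.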